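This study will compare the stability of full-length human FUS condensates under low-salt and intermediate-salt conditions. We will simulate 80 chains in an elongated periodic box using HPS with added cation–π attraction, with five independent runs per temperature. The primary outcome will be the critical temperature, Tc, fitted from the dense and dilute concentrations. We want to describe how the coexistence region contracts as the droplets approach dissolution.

The low-salt reference will use U = U_HPS + U_cation–π + 4U_DH, where U_DH is the Debye–Hückel Coulomb energy at its original screening length. Default weighting is unsuitable because FUS in this model has statistically indistinguishable Tc values with and without that energy, whereas real condensates dissolve above about 125 mM KCl. A factor of two has little effect, while four raises Tc by approximately 4%.

Because the factor is empirical, conditions will be reported by weight and not by molarity. We will establish the fourfold reference first, then lower the weight to two to represent intermediate salt.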